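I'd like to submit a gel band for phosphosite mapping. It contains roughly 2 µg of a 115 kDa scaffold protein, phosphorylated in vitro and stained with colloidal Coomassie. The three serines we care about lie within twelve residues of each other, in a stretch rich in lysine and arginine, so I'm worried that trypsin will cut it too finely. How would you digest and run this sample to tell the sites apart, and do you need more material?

I'd split the band between a short, limited trypsin digest and a protease that ignores basic residues, usually Glu-C or chymotrypsin, chosen from your sequence. Aim for peptides of 10 to 25 residues spanning all three serines. If the stretch is mostly lysine, propionylating before trypsin is a good alternative because it restricts cleavage to arginine.

We'd run LC-MS/MS with both HCD and EThcD, which localizes phosphates well on highly charged peptides, and inspect the fragments between the serines manually. Loading directly onto the column helps retain these hydrophilic peptides.

Your 2 µg should be enough without enrichment unless occupancy is low, though a second band and a no-ATP control would help. Send them unfrozen in a little water with the exact construct sequence. If positional isomers remain ambiguous, single alanine mutants can resolve them.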